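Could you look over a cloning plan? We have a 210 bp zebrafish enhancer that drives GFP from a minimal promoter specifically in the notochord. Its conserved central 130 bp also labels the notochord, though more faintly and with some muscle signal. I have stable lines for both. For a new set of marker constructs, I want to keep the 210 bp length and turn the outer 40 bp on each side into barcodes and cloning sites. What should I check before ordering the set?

A core that drives a reporter alone can be silent between substituted flanks. Deletion and substitution create different spacing and junctions, so your short construct does not show that the ends can be rewritten. The muscle signal adds to the concern. Enhancers can pack activators and repressors together, and your core may reach the notochord through broad activity that the whole element controls differently.

Hold the order and work through these steps, giving priority to the third.

1. Keep the shortest notochord-specific fragment, currently 210 bp, as the reference. Retain its unconserved edges, since alignments can miss functional sequence.

2. Score notochord, muscle and other tissues separately for every truncation. Test the core reversed as well. A fainter or broader fragment cannot stand in for the enhancer.

3. Delete the left flank, the right flank and both. Then make the same three changes as substitutions, keeping the total at 210 bp. Your proposed barcodes and cloning sites can be the first replacements. Be prepared for no GFP at all.

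4. Test each half of the core, and mutate the core in blocks. Look for parts that drive widespread expression and parts that dampen it.

5. Rebuild informative mutations in the reference, and call a segment necessary or sufficient only in the context where you tested it.

6. If deletion and substitution disagree, try an unrelated replacement and native fragments of intermediate length, which may be less active than the core. An accidental repressor site is less likely if the left and right substitutions each silence GFP. Confirm silence in several independent lines carrying a transgenesis marker, imaged beside the reference.

The evidence for this behavior is narrow and comes from worm reporters. Its frequency in fish and its relevance to the native locus are unknown, so let your own substitution constructs decide whether the design is usable.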